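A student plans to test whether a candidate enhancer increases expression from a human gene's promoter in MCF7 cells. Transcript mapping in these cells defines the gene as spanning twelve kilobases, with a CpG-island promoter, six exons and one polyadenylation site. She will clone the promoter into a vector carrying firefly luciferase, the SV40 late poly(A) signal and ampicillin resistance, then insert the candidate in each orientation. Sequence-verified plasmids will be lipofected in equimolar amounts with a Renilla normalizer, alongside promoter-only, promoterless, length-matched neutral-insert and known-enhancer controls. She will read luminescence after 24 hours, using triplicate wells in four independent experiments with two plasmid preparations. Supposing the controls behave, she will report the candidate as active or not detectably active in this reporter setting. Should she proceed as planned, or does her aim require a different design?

Adding a candidate to a plasmid changes more than its regulatory sequence, so the first issue is whether the comparison stays fair. A larger construct can transfect less efficiently, and an insert alters the spacing between promoter and backbone. Equimolar dosing matches the copies supplied, and the length-matched neutral insert shares the size, DNA mass and spacing changes, so these are unlikely to pass for enhancement.

The normalizer could mislead if a strong enhancer competed with the Renilla promoter or stimulated it. However, she will have the raw readings from both luciferases, and the known enhancer will show whether Renilla tends to shift with enhancer strength. Cryptic transcription from the backbone is gauged by the promoterless control. The candidate might also initiate transcripts itself, as many enhancers do, but these would have to cross intervening sequence and still yield translatable luciferase messages. Testing both orientations reduces that concern without eliminating it, which is adequate for a claim limited to reporter activity.

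A CpG-island promoter may already be strong on an unmethylated plasmid, leaving little room for an increase. The known enhancer tests whether the assay can still respond in MCF7 cells at 24 hours. The gene's twelve-kilobase span, six exons and native polyadenylation site raise no difficulty, because every firefly construct uses the same coding sequence and SV40 signal. Nothing in the transcript mapping suggests that she has chosen the wrong promoter.

Finally, a transient plasmid lacks native chromatin and genomic distance, and an enhancer may need a stimulus absent from the medium. Those differences would matter if she claimed that the element does or does not regulate the endogenous gene, but her proposed wording makes neither claim.

She should proceed as planned. I am fairly confident that the remaining risks are small for this aim and that, provided the controls behave, the design supports calling the candidate active or not detectably active in this reporter setting.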